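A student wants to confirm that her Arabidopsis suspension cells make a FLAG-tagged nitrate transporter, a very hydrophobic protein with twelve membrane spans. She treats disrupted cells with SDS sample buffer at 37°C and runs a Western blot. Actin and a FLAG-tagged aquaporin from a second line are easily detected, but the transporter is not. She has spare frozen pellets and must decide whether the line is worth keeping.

Question 1: Has she shown that the transporter is absent?

She has not. Although 37°C is the customary gentle substitute for boiling, it can still erase the band of a very hydrophobic protein, probably by aggregating it. Proteins differ in sensitivity, so neither actin nor the aquaporin excludes this.

Question 2: How should she prepare the next blot?

She should disrupt a spare washed pellet, because cooling the old sample may not undo the damage. She digests it with DNase I to prevent viscosity, then adds an equal volume of room-temperature 2× Laemmli buffer, reaching 2% SDS and 5% β-mercaptoethanol. Before any warming, she divides the lysate. One portion spends about 45 minutes at room temperature, and the other spends that time at 37°C. She loads them equally, alongside matching untagged controls, and takes a long exposure.

Question 3: How should she act on the outcome?

A specific band confirms expression, and she adopts whichever temperature shows it best. How often room temperature helps is unknown. If both lanes are blank, she proceeds to immunofluorescence, other extraction or transfer conditions, and construct and transcript checks.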